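Evidence that something is in place will exaggerate how well it works whenever working makes additional demands.

Algae held for months can keep a respectable fluorescence ratio, measured after a spell in darkness, while their photosynthetic electron transport is undetectable. The ratio reflects potential efficiency, and never asks the cells to sustain a flow under illumination.

Likewise, stem cell derivatives can display both markers of a pancreatic progenitor and still generate few insulin-making cells, possibly because they are partly patterned as intestine. In each case, only the later test separates success from failure.

Exercise.

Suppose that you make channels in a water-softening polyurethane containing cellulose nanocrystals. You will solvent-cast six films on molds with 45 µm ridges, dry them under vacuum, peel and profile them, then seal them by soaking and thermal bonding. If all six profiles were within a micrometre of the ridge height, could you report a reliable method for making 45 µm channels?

Solution. The profile stands where the ratio and the markers stood, and staying open while wet and warm is the untested demand. You could report reproducible grooves. The enclosed depth may be smaller, and agreement among six films says nothing about that.

Suspicion is strengthened by poly(vinyl acetate)/cellulose nanocrystal films. They also cast accurately, but finish sealing with only about 25–50% of their depth. Pressing them dry on the mold, at 90 °C for one hour, preserves their shape.

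Neither the loss nor the cure is established for your polyurethane. Seal both directly peeled and pressed films, adjusting the pressing temperature to suit the polymer, and section them. Report the heights found after bonding, and adopt pressing if it leaves them taller.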